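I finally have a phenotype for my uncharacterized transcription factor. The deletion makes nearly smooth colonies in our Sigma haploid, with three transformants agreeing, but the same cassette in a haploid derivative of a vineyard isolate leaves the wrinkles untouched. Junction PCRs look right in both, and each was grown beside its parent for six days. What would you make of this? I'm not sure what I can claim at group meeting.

My best bet is a real background effect, which is common for colony morphology. You can say, "Deleting this gene strongly reduces wrinkling in our Sigma stock in three transformants, with no visible effect in a vineyard derivative under the same conditions." The vineyard strain may have a redundant regulator, or drive FLO11 strongly enough to manage without yours.

Your Sigma parent could also be sensitized. The MATα stock MLY40α carries a RIM15 stop (1216G>T) that barely affects wrinkling alone but makes some weak deletions look strong. If yours descends from it, or you can't tell, sequence that site. If the stop is there, remake the deletion in a parent with intact RIM15, such as MLY41a.

The main alternative is that the vineyard strain still has an intact copy of your gene. Wild isolates often carry duplications or extra chromosomes, and correct junctions only show that one copy was replaced. Before the meeting, run a PCR inside the ORF in both backgrounds, with the parents as positive controls. If a band persists after restreaking, delete the remaining copy with a second marker.

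Three independent transformants make a new mutation in Sigma unlikely, but all would share any effect of the cassette on a neighboring gene. Restoring wrinkles with the gene under its own promoter would settle that.

Next, I'd spot several vineyard transformants on low glucose and photograph them daily, since day six could hide a delay. Add a plate wash and FLO11 qPCR for both parents and mutants. If the difference holds, cross the two deletion strains and score the segregants to see whether one modifier or several are involved.

For the slide, show all four genotypes together and list complementation as pending.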